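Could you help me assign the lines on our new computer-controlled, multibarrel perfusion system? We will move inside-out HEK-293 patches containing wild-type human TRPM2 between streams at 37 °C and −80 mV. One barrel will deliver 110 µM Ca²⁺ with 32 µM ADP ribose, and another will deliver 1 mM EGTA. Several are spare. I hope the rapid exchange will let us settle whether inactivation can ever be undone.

Faster exchange still delivers about 1 nM Ca²⁺ in EGTA, where these channels stay inactivated. Fill a spare barrel with 10 mM CDTA, which can revive some current, likely by releasing trapped Ca²⁺. That lead is preliminary and unquantified, so fill another with 10 mM CDTA loaded to about 1 nM free Ca²⁺. Omit agonists and Mg²⁺ from all three washes, apart from that loading, and compare equal exposures on separate patches. Don't count revived channels as normal, because their inactivation looks much faster. If only plain CDTA succeeds, make it your recovery line.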